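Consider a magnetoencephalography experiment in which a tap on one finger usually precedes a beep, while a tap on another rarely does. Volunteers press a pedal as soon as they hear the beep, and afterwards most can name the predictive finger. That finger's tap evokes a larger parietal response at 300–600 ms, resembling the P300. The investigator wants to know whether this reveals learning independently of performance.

Informed volunteers prepare on only some trials, so the enlargement may track use of the tap. Make two comparisons within each person. First, pair predictive-tap and other-tap trials with response times within 5, 10 and then 15 ms, and average their amplitude differences. Second, among predictive-tap trials, subtract the slowest third's amplitude from the fastest third's. If matching removes the effect and speed recreates it, infer cue use and test knowledge separately. Survival at every tolerance supports sensitivity beyond speed. Evidence is limited and laboratories disagree, so check both in your own recordings.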